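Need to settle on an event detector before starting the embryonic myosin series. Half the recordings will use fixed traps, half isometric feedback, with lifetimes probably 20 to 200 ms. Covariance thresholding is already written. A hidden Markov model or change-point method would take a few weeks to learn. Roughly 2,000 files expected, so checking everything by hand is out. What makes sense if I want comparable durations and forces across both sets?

I'd use your covariance detector for both sets and spend a few days validating it. It should handle 20 to 200 ms events if the bound and unbound peaks separate well.

Start with a window of about 10 ms and separate entry and exit thresholds, set by the same rule from each molecule's covariance histogram in each mode. Even with two thresholds, brief covariance spikes under feedback can split attachments, lowering that set's durations and forces. Embryonic myosin may not show them, so look for gaps within continuous force plateaus. If you find them, merge across gaps that are both shorter than twice the window and show no return of motor-bead force to baseline.

After any merging, apply one minimum duration to both sets, twice the window or about 20 ms, and include it in the lifetime likelihood, because a 20 ms mean lifetime puts over half your events below it.

Measure plateau force against a settled, detached baseline, and check that the loop settles within your shortest events. Fixed traps let the actin move and usually give lower forces, so compare lifetimes at matched load.

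Test both modes on simulated events with realistic noise and feedback lag, then hand-check about 20 files from each. For the full series, automatically flag poor peak separation, near-zero feedback forces, frequent merges and closely spaced events, and inspect those files plus a random few percent.

Change-point refinement becomes worthwhile if timing errors differ between modes by enough to affect your comparison. I'd only learn a hidden Markov model if the peaks overlap even with well-tensioned dumbbells.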